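If you hunt for short regulatory reading frames ahead of plant genes, you would reasonably take one that is fused to the main protein in other species for an annotation error. But genuine regulators can be spliced into fused forms too, and a blanket ban discards them.

Microscopists likewise expect an inhibitory synapse to contain the scaffold protein gephyrin. Some real ones show none, particularly on cell bodies, so insisting on it shrinks the cell body's share. In both fields, a usual property has become a requirement, and one kind of true case bears the loss.

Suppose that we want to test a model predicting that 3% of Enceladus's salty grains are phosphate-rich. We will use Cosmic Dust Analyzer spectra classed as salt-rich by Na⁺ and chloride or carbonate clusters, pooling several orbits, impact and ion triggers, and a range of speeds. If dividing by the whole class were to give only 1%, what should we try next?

Our requirement is the set of salt lines, and one of them can vanish, because a spectrum triggered by Na⁺ begins too late to show it. Chloride and carbonate grains survive on their clusters. Phosphate grains, lacking those, probably go the way of the fused regulator and the unmarked synapse. We might abandon a good model, and selecting cleaner phosphate peaks wouldn't help, since the gap is at low mass.

So split the spectra by trigger. If phosphate concentrates in the impact-triggered ones, about 36% of the class, recalculate using only those, above and below the fraction bar. The share will probably rise nearly threefold, although the evidence is sparse. Report both fractions with binomial intervals, and say that the higher one assumes all subtypes are equally likely to trigger on impact.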